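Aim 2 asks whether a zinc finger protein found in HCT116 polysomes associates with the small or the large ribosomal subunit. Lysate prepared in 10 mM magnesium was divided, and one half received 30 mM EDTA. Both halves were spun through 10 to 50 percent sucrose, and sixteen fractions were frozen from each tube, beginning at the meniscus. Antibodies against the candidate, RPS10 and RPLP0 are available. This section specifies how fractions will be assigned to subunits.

These profiles arise through magnesium chelation, which separates subunits but also dislodges some of their proteins. We expect essentially all RPS10 at the top, away from 18S rRNA, and some RPLP0 away from 28S. We will therefore extract RNA from every fraction and define subunit positions by these rRNAs, separately for each condition. All fractions will be blotted beside input, and a marker will be accepted only if it follows its rRNA. This also checks RPS10 release, for which evidence is limited. A candidate that moves to the top will remain unassigned.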